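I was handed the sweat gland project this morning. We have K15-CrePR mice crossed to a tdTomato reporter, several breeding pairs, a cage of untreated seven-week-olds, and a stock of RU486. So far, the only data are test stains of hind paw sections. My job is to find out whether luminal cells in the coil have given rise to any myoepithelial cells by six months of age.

Dosing the seven-week-olds would be quickest, but K15 appears to lose selectivity as glands mature. Adult induction marks both coil layers, even after just two days of drug. Myoepithelial cells cycle slowly and last for months, so I could mistake directly labeled cells for luminal descendants. Induction age is therefore my main decision. I need to label pups and reach six months by waiting.

First, I will pilot a dose suitable for pups and give RU486 daily from postnatal day 5 through 9. I won't let that schedule slip, since the transition between days 9 and 21 is unmapped. Separately housed litters will receive vehicle.

Second, I will collect baseline paws at day 22 and stain for K8 to identify luminal cells and smooth muscle actin to identify myoepithelial cells.

Third, I will use confocal stacks to divide labeled myoepithelial cells by all labeled coil cells for each mouse. I can proceed if that fraction is near zero and luminal labeling clearly exceeds vehicle labeling. Otherwise, I will lower the dose within the same window or validate another luminal driver.

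Fourth, I will collect induced littermates at day 180 without further RU486. I need vehicle controls of that age too, because leaky recombination could accumulate in either layer.

Fifth, I will compare endpoint with baseline, scoring coil, duct and epidermis separately. I will consider a fate change only if myoepithelial labeling exceeds what starting contamination and leak could explain.

Other labs have had mixed results, and dose or reporter differences may account for some of the apparent age effect. Our tdTomato could also reveal recombination that LacZ misses. That gives the seven-week-olds a use: I will induce a few as a pilot and check whether both layers label in them while only the luminal layer labels in the pups.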